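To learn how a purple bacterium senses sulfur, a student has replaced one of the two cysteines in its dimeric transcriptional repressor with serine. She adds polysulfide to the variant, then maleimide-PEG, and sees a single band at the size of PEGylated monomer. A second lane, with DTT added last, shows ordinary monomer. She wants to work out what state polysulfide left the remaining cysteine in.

The customary argument says that removable PEG proves a persulfide, but it assumes that labeling leaves the protein's linkages untouched.

Follow two histories. In one, polysulfide makes a persulfide, maleimide caps it, and DTT releases the cap. In the other, polysulfide joins every subunit to a partner through a sulfur bridge, labeling opens that bridge and attaches PEG, and DTT again releases it. Both involve added sulfur, and both produce her two lanes. They differ in size only before labeling, so that is when she must look.

She should split one treated sample into no-label, 1–5 mM maleimide-PEG, and label-then-excess-DTT aliquots, and run them unboiled on the same non-reducing SDS gel. The no-label intensities give the crosslinked share as dimer/(dimer + monomer). A value near zero supports a persulfide or longer chain, a value near one supports a bridge, and intermediate values indicate a mixture.

A copper-oxidized sample cannot distinguish the histories because its disulfide withstands maleimide. How the bridge opens remains inferred from slender evidence, but these lanes show directly whether her dimer disappears.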